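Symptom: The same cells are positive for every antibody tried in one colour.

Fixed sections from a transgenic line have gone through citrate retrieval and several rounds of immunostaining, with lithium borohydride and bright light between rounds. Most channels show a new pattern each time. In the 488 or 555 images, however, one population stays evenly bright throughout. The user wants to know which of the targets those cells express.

Likely cause: The line's own fluorescent protein may still be glowing. YFP overlaps 488 dyes, DsRed overlaps 555 dyes, and both can endure heat that extinguishes GFP. Bleaching again is unreliable because they can also resist borohydride. The reporter may explain the whole signal, so none of those targets is established in that population.

Check: Take an unstained section of the same line through the full treatment, imaging before and afterwards at your staining exposure. Compare it with a treated non-transgenic sibling. Any excess in the marked cells is residual reporter. Do this even for a familiar protein, since reports conflict and the supporting observations cover only a few lines in larval fish retina.

Remedy: Unless the reporter reaches background, leave its channel free of antibodies in all rounds. Repeat the affected stains in far-red or on non-transgenic tissue, and require them to disappear without primary. Include a no-primary slide from the reporter line.

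If the reporter is gone: Look for dye carryover. Alexa Fluor 555 can resist borohydride, so try citrate at 60°C for 20–30 minutes and image again before restaining.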